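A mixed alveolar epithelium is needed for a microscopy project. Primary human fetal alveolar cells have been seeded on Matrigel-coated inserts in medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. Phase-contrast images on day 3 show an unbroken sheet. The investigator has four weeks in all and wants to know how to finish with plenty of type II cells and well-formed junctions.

Leave the sheet under medium for another eleven days. Air exposure promotes surfactant production, which makes an immediate airlift attractive, but type II cells accumulate mainly after confluence and do so better submerged. Lifting now leaves fewer of them to mature.

Feed both chambers with the same medium every two to three days. On day 14, when roughly a tenth of the cells may be type II, remove the apical medium. Continue feeding from below and use the inserts on days 21–28. Avoid extending submersion through the third week, when the population tends to decline.

The timing rests on limited evidence, so check each lot by staining submerged inserts on days 3, 7, 14, and 21. Calculate 100 × HTII-280+ cells / total nuclei, record cells per area, and schedule future lifts where the rise levels off. Surfactant proteins are unsuitable for this count because nearly all the immature cells express them. Assess maturation separately by junction imaging and phosphatidylcholine content, alongside inserts of equal age lifted early or never lifted.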